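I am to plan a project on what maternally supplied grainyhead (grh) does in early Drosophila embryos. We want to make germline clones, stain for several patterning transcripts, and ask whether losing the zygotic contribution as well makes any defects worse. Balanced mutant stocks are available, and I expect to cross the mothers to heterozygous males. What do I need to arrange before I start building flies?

The gene is grh, and that changes my choice of chromosome. The common 2R FRT ovoD chromosome is zygotically lethal over grh alleles, so the routine scheme would leave me without mothers. The insertion may well sit in grh, although another lesion on that chromosome could be to blame.

1. Before building anything, I'll cross our balanced ovoD males to balanced females of two independent grh alleles, and to a balanced FRT control with normal grh. I'll give no heat shock and count about 100 adults from each. A viable combination gives roughly a third without the balancer. Losing that class with both alleles, but not the control, confirms the incompatibility.
2. I'll build FRT42D grh/FRT42D GFP females carrying FLP, choosing a maternally expressed GFP, and induce recombination.
3. I'll mate them to grh heterozygotes that carry no GFP. Half the clone-derived embryos will then lack zygotic function too.
4. I'll pick the nonfluorescent embryos by hand before fixing. Heterozygous germlines put GFP into their eggs, so the dark ones come from mutant clones.
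5. I'll combine probes in each in situ, since material will be scarce.

Genotyping needs its own control. With CyO, ftz-lacZ fathers, half the embryos inherit the reporter, yet it seems that very few stain without maternal grh. I therefore can't call an unstriped embryo a zygotic null. Grh might support ftz expression, but faulty staining or staging could look the same. I'll stain GFP-negative and GFP-positive siblings of matching stage side by side, and record zygotic genotype as unknown unless about half of each group is striped. Nor will I assume that the worst-looking embryos are the nulls.

Unless the first cross gives me living grh/ovoD females, I'm committing to GFP clones and booking time to sort.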